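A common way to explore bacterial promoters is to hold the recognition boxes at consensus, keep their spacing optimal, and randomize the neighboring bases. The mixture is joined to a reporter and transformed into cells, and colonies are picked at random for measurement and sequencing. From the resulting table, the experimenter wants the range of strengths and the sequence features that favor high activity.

Let p(x) be the input frequency of variant x, and s(x) its probability of forming a colony relative to a harmless insert. Picking samples the distribution q(x) = p(x)s(x)/S, where S = Σp(x)s(x). Three consequences follow.

First, if s falls to zero above some strength, q ends there however many colonies are picked. The observed maximum is then only a lower bound. Weaker translation need not move this cutoff, since s may depend on transcription itself.

Second, a harmless library has S near one, so S ≈ library yield/control yield. Measure this against both a suboptimal-spacer library and a promoterless library, replicating assemblies with identical DNA inputs and competent cells.

Third, a motif with input frequency f appears at frequency f × s(motif)/S, where s(motif) is its carriers' mean survival. A motif that dampens transcription can therefore dominate. Sequence several dozen clones from each library and estimate f from the promoterless one. Unbiased synthesis would give 1/4^k for k fixed bases.

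Evidence for such losses is limited to one host, vector and reporter, so measure S yourself. Treat q as p when both yield and composition match the controls.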